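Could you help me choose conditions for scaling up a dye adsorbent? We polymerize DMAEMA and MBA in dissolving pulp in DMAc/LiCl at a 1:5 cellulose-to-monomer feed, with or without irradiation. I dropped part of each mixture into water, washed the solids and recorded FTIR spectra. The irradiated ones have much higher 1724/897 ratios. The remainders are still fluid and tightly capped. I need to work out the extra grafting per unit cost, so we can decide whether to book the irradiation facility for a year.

Hold off on the costing, because those ratios may mainly measure PDMAEMA microgel caught in the pulp as it precipitated. Irradiation can create more of this unextractable material, making a modest improvement look several times larger. Remeasure from your capped remainders.

First, make each aliquot up to five times its volume with DMAc/LiCl, excluding moisture. Sediment the particles, which are about 30 µm in diameter, at 1,450 × g for 10 minutes, and clear the upper liquid on a 10–16 µm glass filter. Doing this ahead of any water is what matters most.

Next, regenerate the filtrate in excess water. Leach both it and the pellet for five days, renewing the bath every second day, and dry them in vacuo. Weigh the pellet and confirm that it has no cellulose peak at 897 cm⁻¹.

Finally, compute R = I(1724)/I(897) for each filtrate product and set the cost against R(irradiated)/R(unirradiated) − 1, using replicate batches. R is only comparative and cannot demonstrate attachment, so test dye uptake on the separated products before you book.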